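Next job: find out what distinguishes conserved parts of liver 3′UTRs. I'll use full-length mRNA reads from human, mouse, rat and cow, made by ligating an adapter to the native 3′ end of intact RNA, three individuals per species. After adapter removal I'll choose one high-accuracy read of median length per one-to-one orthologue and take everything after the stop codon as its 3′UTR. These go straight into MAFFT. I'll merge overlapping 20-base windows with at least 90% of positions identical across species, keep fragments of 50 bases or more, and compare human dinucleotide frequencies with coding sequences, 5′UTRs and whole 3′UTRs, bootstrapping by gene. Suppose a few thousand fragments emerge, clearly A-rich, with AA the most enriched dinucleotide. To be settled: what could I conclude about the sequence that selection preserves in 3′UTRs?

I first ask what this sort of conservation scan was built for. It normally uses genomic sequence or trimmed transcripts, and assumes that matching bases were inherited from a common ancestor. My reads break that assumption. An adapter ligated to the native 3′ end sits beyond the poly(A) tail, so removing it leaves the tail inside everything I call a 3′UTR.

Could that dominate? Mammalian tails are commonly around 50 to 100 bases, sometimes much longer, and a median-length read will usually retain one. MAFFT will align these terminal runs, giving nearly perfect identity. Wherever all four tails approach 50 bases, or shorter ones adjoin conserved sequence, I get a fragment. Across roughly ten thousand orthologues, that could supply thousands of fragments made largely of AA. Whole 3′UTRs dilute their tails with far more sequence, while coding sequences and 5′UTRs have none, so every comparison shows enrichment. Bootstrapping merely confirms a consistent artefact.

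I also wonder about chance matches between genomic simple repeats. Those tracts change quickly, and few should stay 90% identical over 50 bases in all four species, so I expect a minor contribution.

I could conclude nothing about selection from this A-richness, which most likely reflects tails added after transcription. I would check whether fragments cluster at read ends, map the reads to their genomes, trim untemplated tails at the cleavage site, and rerun everything. Conserved elements may still prove AU-rich, but only enrichment surviving that trimming would support it.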